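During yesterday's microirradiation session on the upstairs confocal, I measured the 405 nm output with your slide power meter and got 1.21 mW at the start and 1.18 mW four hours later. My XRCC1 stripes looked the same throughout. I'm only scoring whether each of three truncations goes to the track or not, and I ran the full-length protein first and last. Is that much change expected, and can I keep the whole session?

Yes, that much change is expected, and you can keep the whole session. Going from 1.21 to 1.18 mW is a drop of about 2.5%, which is ordinary over four hours and comparable to the variation from repositioning a slide sensor. It is far too small to turn clear recruitment into none, and your steady XRCC1 stripes show that the damage stayed effective.

Provided the full-length protein recruited both first and last, go ahead and score the three truncations without any correction. For any negative, just check that the construct was in the nucleus at a brightness similar to full length, since truncating can remove a localization signal. Note both readings with the objective and laser setting as a baseline for next time.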